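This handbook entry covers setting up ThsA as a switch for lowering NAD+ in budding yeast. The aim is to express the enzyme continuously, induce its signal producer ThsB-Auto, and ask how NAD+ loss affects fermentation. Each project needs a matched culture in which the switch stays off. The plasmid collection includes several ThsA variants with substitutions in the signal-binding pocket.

1. Do not choose a pocket variant from its description alone. In Nicotiana benthamiana leaves, Bacillus cereus ThsA pocket mutants such as R371A deplete more NAD+ than wild type without ThsB. In yeast, assume neither that they are safe nor that they are autoactive.
2. Express any candidate without ThsB beside wild type, catalytically dead N112A and empty vector. Measure NAD+ from equal amounts of cells in at least three experiments. Use the yeast itself, because purified protein would miss any response to a host metabolite.
3. Reject a candidate that leaves less NAD+ than unstimulated wild type. It would impose on the control the very stress you want to study.
4. Before calling a remaining candidate signal-blind, confirm that it accumulates and does not respond to ThsB-Auto. Missing protein also looks inactive.
5. Start fermentation projects with two default control cultures, which each remove one catalytic activity and leave the pocket intact. Build ThsA N112A with ThsB-Auto, and wild-type ThsA with inactive ThsB-Auto E85Q.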